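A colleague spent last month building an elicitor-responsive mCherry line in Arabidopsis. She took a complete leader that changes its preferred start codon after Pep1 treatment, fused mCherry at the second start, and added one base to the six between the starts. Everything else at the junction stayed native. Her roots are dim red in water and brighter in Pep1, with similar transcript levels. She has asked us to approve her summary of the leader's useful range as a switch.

A summary written now would blame the leader for background that may come from the junction. Shifting the frame does nothing to ribosomes that scan past the first start, and these are the likely source of the red signal in water.

She should rebuild with two additions at once. One is a strong plant Kozak context, rich in adenine with a purine at −3, just ahead of the first start. The other is a 15-nucleotide spacer, such as five histidine codons, which takes her gap from seven bases to 22 and preserves the frameshift. Making only one addition is likely to leave some glow. Her caution about the native junction is understandable, but induction can persist with a strengthened start and without native downstream coding sequence.

The leader should stay whole, and the junction must contain no additional start and no stop in the first start's frame before mCherry. Because this design is established for only one leader, she should compare old and new lines by immunoblot, in water and Pep1, before reporting a range.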